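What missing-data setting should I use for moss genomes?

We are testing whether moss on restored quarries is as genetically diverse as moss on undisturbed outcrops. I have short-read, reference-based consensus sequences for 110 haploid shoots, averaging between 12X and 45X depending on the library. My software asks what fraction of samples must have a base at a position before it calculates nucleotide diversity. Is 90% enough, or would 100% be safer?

Neither is safe. Both preferentially delete variable positions, which can disguise the tendency of your shallow shoots to resemble the reference.

Put the threshold on samples instead. Plot their distances to the reference, and to a panel evenly related to your populations, against depth. Use shoots past the point where the rise flattens, which you must find for your own moss. Calculate π as average pairwise mismatches per site called in both shoots, including invariant sites. If a quarry lacks two deep shoots, report its diversity relative to similarly shallow shoots from one well-sampled outcrop.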